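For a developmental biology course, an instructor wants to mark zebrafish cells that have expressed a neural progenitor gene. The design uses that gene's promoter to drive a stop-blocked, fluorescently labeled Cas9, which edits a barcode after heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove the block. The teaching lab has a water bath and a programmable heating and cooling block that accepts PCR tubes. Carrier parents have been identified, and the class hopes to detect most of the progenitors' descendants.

**1. Which instrument should do most of the heating, and why?**

The programmable block should, because it can deliver many mild pulses overnight while the embryos remain in drug. Whatever promoter drives Cas9, unlocking it depends on a passing wave of CreERT2 that probably recombines only a minority of cells. One bath might leave some four fifths of barcodes untouched, and three distant baths offer little improvement. Sustained cycling can leave most of them edited, with little or no added mortality.

**2. What exactly should the class do?**

Begin with a 35-minute shock at 37°C at 8 hours after fertilization, followed by a night in 10 µM 4-OHT at 28.5°C. At 24 hours, distribute carriers one per tube in 100 µl of embryo medium containing 10 µM 4-OHT. Check that the liquid in a spare tube reaches both set temperatures, and disable any heated lid. Program 25 minutes at 37°C followed by 45 minutes at 28.5°C, for 16 rounds in total, and exchange the drug solution after round four. At approximately 48 hours, give four further hours of 10 µM 4-OHT in dishes at 28.5°C. Wash the embryos and rear those that fluoresce.

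**3. How should the outcome be checked and interpreted?**

Evidence for these timings is narrow, so confirm them in this line. Amplify barcodes from three-day heads, screen for band shifts, and sequence to obtain percentages. Include siblings given one shock and siblings cycled without 4-OHT, which should stay unedited. Tissue that does not use the promoter should show few edits. Record survival to day six, and use the loss of fluorescence to judge when marking stops.

Expect more deletions that span multiple sites. Avoid discarding small amplicons, and list unmappable barcodes separately from the edited percentage. Score cells as marked or unmarked, because unrelated cells can acquire the same edit. A single pulse remains preferable when sparse marking or smaller deletions are the goal.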